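When does a negative test overlook a real response? Immune receptors are often screened by whether T cells carrying them multiply on meeting tumor cells. Some enable killing without measurable division, possibly because division needs additional stimulation, and are wrongly discarded.

Similarly, extra copies of a bacterial gene are often detected through a fluorescent marker beside it. A duplication that stops short of the marker leaves fluorescence unchanged and goes uncounted. Both tests demand something beyond the event being sought.

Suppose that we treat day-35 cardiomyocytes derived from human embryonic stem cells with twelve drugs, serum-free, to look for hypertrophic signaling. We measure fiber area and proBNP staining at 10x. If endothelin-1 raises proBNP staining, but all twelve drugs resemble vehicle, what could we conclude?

Here too, detection requires a further event, so responses that stop earlier can disappear. Fiber growth and peptide accumulation correspond to division or copying the marker, and active drugs could be cleared for lacking them.

We could conclude only that the images were unchanged. In cardiomyocytes from human induced pluripotent cells, both readouts can miss two- to fivefold rises in NPPA or NPPB mRNA. Suspect this in embryonic-derived cells, and check by measuring both transcripts by qPCR at 24 hours for every drug. Include vehicle, endothelin-1 and a moderate control, such as 10 nM bryostatin-1. Call a drug inactive only if both controls respond and both genes' upper confidence limits fall below a threshold set from vehicle variability.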